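The point of counting two identity markers in pancreatic progenitors is to predict how many insulin-making cells a culture will give. I read that double-positive cells can also express intestinal genes, possibly through altered patterning, and then deliver very little. Only finishing the differentiation shows their worth.

Precursor feeding is supposed to locate a block in a fly larva's synthesis of moulting hormone. Extra cholesterol can carry a broadly weakened pathway through one moult, probably on leftover enzyme activity. Calling that rescue wrongly blames cholesterol supply, so one has to follow the larvae further.

My summary: passing an easy test gets mistaken for passing a hard one, and the error is optimistic.

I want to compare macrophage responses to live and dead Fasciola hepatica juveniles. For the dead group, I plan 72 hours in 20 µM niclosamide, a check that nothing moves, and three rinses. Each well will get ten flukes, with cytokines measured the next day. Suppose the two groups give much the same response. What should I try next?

Before changing the cytokine panel, I should question my dead group. Immobility corresponds to the markers or the single moult, and death to the finished job. I could be comparing live flukes with live flukes, and concluding that macrophages ignore the difference.

It happens that juveniles can stay motionless yet viable for three days at this dose, roughly six hundred times the motility IC50. Most may be alive, though the evidence is too thin for a correction factor. Neither total paralysis nor potency certifies a kill.

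So I'll wash a sample from each batch and stain it with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide, for 20 minutes at 37°C in darkness. If green flukes remain, I'll try 40 µM triclabendazole for 72 hours on a susceptible strain. Batches stay labelled "immobilised" until they stain red without green.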